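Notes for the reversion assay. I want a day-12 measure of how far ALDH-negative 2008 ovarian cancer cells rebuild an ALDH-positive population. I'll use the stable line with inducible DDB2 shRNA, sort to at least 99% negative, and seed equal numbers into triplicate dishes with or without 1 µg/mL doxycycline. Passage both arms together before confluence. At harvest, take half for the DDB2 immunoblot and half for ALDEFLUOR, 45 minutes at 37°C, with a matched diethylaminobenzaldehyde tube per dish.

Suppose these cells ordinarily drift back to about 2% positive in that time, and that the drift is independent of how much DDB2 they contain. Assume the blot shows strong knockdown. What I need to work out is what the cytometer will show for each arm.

ALDEFLUOR substrate diffuses into living cells, where ALDH converts it to a charged fluorescent product that is retained. Diethylaminobenzaldehyde blocks that reaction, so each dish's inhibited tube sets the boundary above which its cells count as positive. The readout is a fraction of the live cells, and it will differ between arms only if treatment changes how often cells become or stay positive, or how well positive cells grow relative to the rest. On my assumption, removing DDB2 leaves the drift alone.

Only one arm gets doxycycline, so could the inducer raise the positive fraction by itself? It would have to switch on ALDH or favour positive cells over the twelve days. At 1 µg/mL, roughly 2 µM, this is a routine induction dose. It can mildly impair mitochondrial translation and slow growth, but marked effects generally need more, and a shared slowing would barely alter a percentage. I have no good reason to expect it to generate positive cells. Any background fluorescence it adds will also be in that dish's inhibited tube and be absorbed into the gate.

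Both arms come from the same sort, so they inherit the same small residue of positive cells, at most 1%. Passaging them together keeps density and handling comparable.

The cytometer should therefore show about 2% ALDH-positive cells without doxycycline and about 2% with it. Each plot will have a large negative population and a small bright tail that disappears in the diethylaminobenzaldehyde tube. Collecting 20,000 live cells would put roughly 400 in that tail, with a counting error near 0.1 percentage point. Dish-to-dish scatter will probably be somewhat larger, and the two sets of triplicates should overlap. The blot will show a strong loss of DDB2 while the ALDH-positive population rebuilds to the same level in both arms.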